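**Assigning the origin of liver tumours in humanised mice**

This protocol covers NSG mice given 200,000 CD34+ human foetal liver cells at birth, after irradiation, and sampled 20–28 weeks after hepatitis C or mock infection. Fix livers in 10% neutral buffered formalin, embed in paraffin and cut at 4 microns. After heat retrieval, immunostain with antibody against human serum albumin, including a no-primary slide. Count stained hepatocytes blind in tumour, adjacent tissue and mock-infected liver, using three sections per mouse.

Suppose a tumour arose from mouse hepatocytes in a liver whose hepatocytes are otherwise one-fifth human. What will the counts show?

Hepatocytes make the albumin of their own species, so a mouse-derived tumour will make no human albumin. Could the antibody label it anyway? Cross-reaction with mouse albumin would also stain the mouse majority in adjacent tissue, giving an obvious near-uniform signal in place of a mosaic. Each section therefore carries its own specificity check. Background from detection reagents will appear on the no-primary slide, and sticky necrotic patches look unlike cytoplasmic staining in intact hepatocytes.

The counts should show almost no positive hepatocytes in the tumour, apart from occasional entrapped human cells, against about 20% in adjacent tissue and a similar fraction in comparably engrafted mock-infected livers.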